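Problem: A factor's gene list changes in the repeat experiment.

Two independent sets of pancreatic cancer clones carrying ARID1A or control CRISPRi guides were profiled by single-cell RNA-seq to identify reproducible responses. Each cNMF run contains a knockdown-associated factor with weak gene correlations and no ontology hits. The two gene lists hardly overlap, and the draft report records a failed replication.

Possible cause: Both factors may reflect cells diverging from one another, which gene overlap cannot assess.

Action: In each dataset, calculate median correlation between high-usage cells over the factor's leading genes. Also correlate clone usage with dispersion, defined as median distance to the clone's PCA centroid. Permute every gene separately, refit at unchanged rank, and rescore to obtain nulls.

Interpretation: Report a recurring variability axis if similarity falls below the null, dispersion correlation exceeds it, and independent evidence such as ATAC entropy agrees. Treat factors that track depth or quality as technical, and leave mixed evidence unresolved.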